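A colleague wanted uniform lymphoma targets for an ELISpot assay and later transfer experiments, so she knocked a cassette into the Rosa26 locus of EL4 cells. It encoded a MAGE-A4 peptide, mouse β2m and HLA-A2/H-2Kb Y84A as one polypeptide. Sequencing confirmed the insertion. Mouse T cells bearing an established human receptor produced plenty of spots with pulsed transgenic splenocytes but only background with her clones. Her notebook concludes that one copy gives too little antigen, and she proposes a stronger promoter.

The protein should be redesigned before the promoter is. Chimeric single-chain trimers that pair mouse β2m with Y84A can be invisible to a functional TCR, so making more may achieve nothing. A Y84C disulfide trap is no dependable rescue, as it can fail in the same setting. Mouse β2m might support the human domains poorly, or the altered groove might disturb presentation.

The replacement with the best support has **human β2m, unmodified Y84 and H74L**, numbered on the mature chain. Its reading frame should run through the human β2m leader, the MAGE-A4 peptide, a 15-residue glycine-serine spacer lacking cysteine, mature human β2m, a 20-residue glycine-serine spacer and the membrane-bound chimera. She also needs a twin cassette with an unrelated epitope.

Her splenocyte control was useful, but she should repeat it with pulsed EL4 expressing the free heavy chain, which tests the T cells against the relevant host. If HLA is scarce, she can pretreat with IFN-γ and wash thoroughly. She should then verify that both cassettes reach the surface using an antibody to human β2m.

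Next comes a small comparison of the two lines by ELISpot, killing and cytokine ELISA, including undiluted culture medium to catch faint responses. Continued silence would call for altering β2m origin and groove substitutions one at a time, judging each by epitope-specific activation. If the line is recognized, an almost nonbinding TCR will help reveal whether excessive display makes it too permissive. That check needs repeating in any other tumor line. Finally, she should compare edited and parental EL4 growth in A2/Kb transgenic hosts, where rejection of human β2m is not inevitable.

This advice rests on limited evidence that does not isolate the responsible change. She must revalidate any further peptide, and none of these cassettes measures natural processing.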